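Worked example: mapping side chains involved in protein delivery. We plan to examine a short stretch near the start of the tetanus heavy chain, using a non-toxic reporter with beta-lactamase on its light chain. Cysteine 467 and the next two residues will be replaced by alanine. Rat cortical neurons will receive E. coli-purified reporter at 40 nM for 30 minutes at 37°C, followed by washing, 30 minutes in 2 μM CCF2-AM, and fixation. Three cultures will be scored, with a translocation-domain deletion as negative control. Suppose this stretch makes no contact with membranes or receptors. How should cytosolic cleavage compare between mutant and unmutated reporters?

My first instinct is that a stretch touching neither membranes nor receptors should tolerate alanines. But alanine scanning was developed largely on exposed side chains at binding surfaces, and it assumes that trimming one removes only its local, noncovalent contacts. Does this stretch meet that assumption? Cysteine 467 does not, because it pairs with cysteine 439 of the light chain to form the interchain disulfide. Replacing it removes a covalent link, whatever its neighbors do.

Could the loss be harmless here? Protein from E. coli is largely a single chain unless it is nicked, so the backbone would still tether the beta-lactamase to the heavy chain. That could preserve binding and endocytosis, but I doubt it would rescue delivery. Productive translocation in this family depends on the disulfide remaining intact until the light chain crosses, with reduction coming afterward in the cytosol. If the linker is nicked, the mutant also loses its only covalent attachment to the cargo.

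I also wonder whether enzyme stuck in endosomes could hide the defect. Once de-esterified, CCF2 is charged and stays mainly in the cytosol, so trapped reporter should contribute little, and the deletion control will show that background.

I therefore expect much less cytosolic cleavage with the mutant than with the unmutated reporter, probably close to the translocation-domain deletion. That would reflect the missing disulfide and would not demonstrate a membrane or receptor contact. To interpret the stretch, I would keep cysteine 467, replace only the next two residues, and compare reducing and nonreducing gels of nicked samples.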